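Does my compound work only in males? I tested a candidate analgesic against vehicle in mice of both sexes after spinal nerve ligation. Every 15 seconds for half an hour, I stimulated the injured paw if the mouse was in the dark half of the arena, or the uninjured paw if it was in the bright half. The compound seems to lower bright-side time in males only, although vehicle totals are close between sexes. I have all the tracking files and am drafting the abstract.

**Best answer:** Bright-side time comes from two sources: a mouse's initial willingness to enter the light, and whatever it learns from being prodded in the dark. The test detects relief as a reduction in the learned part. Females that start somewhat higher and stay flat can therefore match the totals of males that start low and climb, while giving your compound no avoidance to reduce.

Reopen the tracking files and plot each animal's light percentage across six five-minute intervals. Take the final interval minus the opening one. For vehicle females and vehicle males separately, confirm an overall dark preference, then examine the average change, its confidence interval and the share of animals increasing.

If vehicle females stay flat or retreat into the dark, show them and write that the female result is inconclusive. Estimate the compound-versus-vehicle difference in males alone, provided their controls pass. Claiming sex specificity requires working controls in both sexes and a direct comparison of their drug effects.

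Such female failures are poorly documented and unexplained. Check withdrawal thresholds as well, because your females may still be hypersensitive and getting relief.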